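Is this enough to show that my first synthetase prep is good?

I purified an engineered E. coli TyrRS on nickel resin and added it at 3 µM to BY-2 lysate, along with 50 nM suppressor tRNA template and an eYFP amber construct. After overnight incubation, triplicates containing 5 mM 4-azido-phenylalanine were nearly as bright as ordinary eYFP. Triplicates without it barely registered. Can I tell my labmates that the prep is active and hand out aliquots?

What catches my eye is the pairing of azido-phenylalanine with BY-2 lysate, with TyrRS present in every amber well. That extract can give azide-dependent suppression on its own once the suppressor tRNA is there, most likely because a tobacco synthetase does the loading. A ruined prep might thus pass your test. Support for this mechanism is limited, but one extra condition shows whether it affects you.

Before sharing aliquots, rerun the plate with triplicates in which you swap the TyrRS for its buffer and change nothing else. Subtract a no-template blank from all readings. Then calculate (complete − enzyme-free)/ordinary eYFP. You have evidence of activity only if that value stays above zero, beyond the noise, on repetition.

Should the enzyme-free wells be dark, your first interpretation stands. Should they be just as bright, keep the prep for now, because you are near the reference yield and may have no room to see a gain. Drop the azide or tRNA template concentration and compare 0, 1, 3 and 5 µM enzyme.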